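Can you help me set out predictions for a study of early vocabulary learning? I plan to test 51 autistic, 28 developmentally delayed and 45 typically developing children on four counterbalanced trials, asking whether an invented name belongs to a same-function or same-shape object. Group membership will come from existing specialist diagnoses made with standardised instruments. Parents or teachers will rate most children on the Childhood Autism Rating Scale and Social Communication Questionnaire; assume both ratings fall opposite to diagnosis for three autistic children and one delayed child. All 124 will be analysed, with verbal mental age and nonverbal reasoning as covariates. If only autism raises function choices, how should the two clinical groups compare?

The autistic group should make more function choices than the delayed group after adjustment for your covariates, and the delayed group should resemble the typically developing children.

The four conflicting ratings could suggest misclassification, but parent and teacher ratings are imperfect, and a few disagreements with a standardised specialist diagnosis are expected. Even if all four children were wrongly assigned, they make up only about 6% of the autistic group and 4% of the delayed group. That would shrink the true difference by roughly a tenth, so a one-point gap would become about 0.9, with its direction unchanged. Analysing all 124 children by their existing diagnoses is sound.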